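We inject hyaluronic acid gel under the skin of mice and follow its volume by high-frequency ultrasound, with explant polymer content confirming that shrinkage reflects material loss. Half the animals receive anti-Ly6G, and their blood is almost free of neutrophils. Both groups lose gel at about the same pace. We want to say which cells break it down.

Start from how volume is lost. Recruited cells release oxidant, which cuts polymer chains. As an illustration, let the rate be v = Vmax × A/(K + A), where A is local cell number times output per cell. Antibody leaves a fraction f of those cells. If fA still far exceeds K, v barely moves, even with nine tenths gone. Removing oxidant output, however, sends v toward zero. Saturation is only a plausible explanation, but it shows why matching curves leave the neutrophils' role unresolved.

The decisive step is therefore to scan gp91phox-deficient mice, which lack the phagocyte oxidative burst, beside controls matched for sex and background. Normalize to early volume, and compare half-lives and plateaus.

Estimate f as depleted divided by control explant counts, early and near the control half-life, including intracellular Ly6G staining. Then irradiate other mice, transplant stem cells, and sample gels during any plateau and as shrinkage begins. Hydrolytically degrading oxidized alginate should be unaffected by irradiation.

Persistence without the burst, plus breakdown as neutrophils return, supports a key role for functional neutrophils. Neither test excludes macrophages.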